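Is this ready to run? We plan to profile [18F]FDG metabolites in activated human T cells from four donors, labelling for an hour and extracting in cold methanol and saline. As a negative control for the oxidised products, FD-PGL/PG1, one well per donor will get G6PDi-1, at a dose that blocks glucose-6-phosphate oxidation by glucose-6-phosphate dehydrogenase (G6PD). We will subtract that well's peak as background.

Your background rests on a blocker whose credentials come from a substrate other than the one you trace. Such credentials don't always transfer. The enzyme may respond differently with an analogue, or the treated cell may take in more precursor or clear the product more slowly.

In certain cancer cultures, G6PDi-1 and DHEA can enlarge the FD-PGL/PG1 peak and boost uptake, whereas removing G6PD shrinks the peak. Experience elsewhere is inconsistent, and I can only suspect the same of T cells. If it holds, your blank will exceed your samples, and subtraction will erase real oxidation.

So it isn't ready, because blocking glucose-6-phosphate oxidation does not make a negative control for FDG. First compare the drug with vehicle in T-cell lysates, using FDG-6-phosphate and glucose-6-phosphate in separate reactions. Then knock down G6PD and hexose-6-phosphate dehydrogenase individually in intact cells, confirm by immunoblot at around three days, and see which lowers the peak. Use that knockdown as your evidence of enzyme dependence, and report the drug wells as a treatment, without subtracting them.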